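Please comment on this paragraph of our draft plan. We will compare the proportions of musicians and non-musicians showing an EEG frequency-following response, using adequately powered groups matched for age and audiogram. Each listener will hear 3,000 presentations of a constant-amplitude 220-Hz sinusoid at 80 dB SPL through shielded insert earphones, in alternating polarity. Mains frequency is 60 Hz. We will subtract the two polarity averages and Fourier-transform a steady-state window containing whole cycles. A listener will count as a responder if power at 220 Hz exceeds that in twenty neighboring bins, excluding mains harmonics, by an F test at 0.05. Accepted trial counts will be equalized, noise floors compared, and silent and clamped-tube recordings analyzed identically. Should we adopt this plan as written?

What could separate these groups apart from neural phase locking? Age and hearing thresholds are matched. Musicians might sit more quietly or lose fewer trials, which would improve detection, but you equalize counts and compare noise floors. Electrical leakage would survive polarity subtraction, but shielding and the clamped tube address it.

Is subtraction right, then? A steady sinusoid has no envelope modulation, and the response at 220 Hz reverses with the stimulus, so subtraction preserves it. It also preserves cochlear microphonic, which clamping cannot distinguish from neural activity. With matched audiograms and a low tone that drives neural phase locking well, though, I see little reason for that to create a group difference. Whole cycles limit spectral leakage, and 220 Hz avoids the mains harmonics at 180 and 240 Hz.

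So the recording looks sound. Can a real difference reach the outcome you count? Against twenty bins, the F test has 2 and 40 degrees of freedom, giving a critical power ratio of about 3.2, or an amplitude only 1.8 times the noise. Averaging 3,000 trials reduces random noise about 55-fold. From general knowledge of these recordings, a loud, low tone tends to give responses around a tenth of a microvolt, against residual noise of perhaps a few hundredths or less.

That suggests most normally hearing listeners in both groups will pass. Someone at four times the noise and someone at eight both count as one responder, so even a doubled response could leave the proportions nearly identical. But your question is how many listeners show a response, and you state that the groups are adequately powered for that comparison. Power for two proportions already depends on how high those proportions are. My rough amplitudes, guessed without knowing your montage, window length or listeners' ages, are no basis for overriding it. The size of the response is a separate question, and the same spectra will preserve that information.

Could the rule miss someone who responds at a neighboring frequency? That would be a concern with an amplitude-modulated tone, which contains sidebands as well as its carrier. Yours is a constant-amplitude sinusoid analyzed in its steady state, so 220 Hz is the only stimulus frequency to follow. The whole-cycle window places that response in one bin, and one prespecified test at 0.05 is appropriate. Testing further frequencies would add false positives or cost sensitivity. The silent recordings will show whether the test passes noise at about the intended rate.

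I would adopt the plan as written. The stimulus, polarity subtraction and detection rule fit together, and the controls cover leakage and unequal noise. When you report the results, describe listeners who do not pass as having no detected response, since a weak one can lie below the noise.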